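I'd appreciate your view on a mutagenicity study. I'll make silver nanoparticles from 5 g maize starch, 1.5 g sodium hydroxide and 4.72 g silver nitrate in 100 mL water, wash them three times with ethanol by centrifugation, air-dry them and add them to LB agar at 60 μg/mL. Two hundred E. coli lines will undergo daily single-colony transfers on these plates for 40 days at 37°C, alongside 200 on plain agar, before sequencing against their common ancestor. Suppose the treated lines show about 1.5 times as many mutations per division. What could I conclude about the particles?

In this synthesis, alkaline starch reduces silver ions to metal and coats the resulting particles. Daily single-colony transfers then let mutations accumulate with little selection, so the final counts reflect the rate at which they arise. Assuming a repair-proficient strain and roughly 27 divisions per transfer, you would expect about one mutation per control line, or around 200 in total.

Because the synthesis is strongly alkaline, it is worth asking whether leftover base could shift the agar's pH enough to affect mutation. You start with about 38 mmol of hydroxide and 28 mmol of silver nitrate, so the reaction consumes most of the base, and washing removes more. You then add only 60 mg of solid per litre. Even if that were pure sodium hydroxide, it would be 1.5 mM and would move LB by roughly a few tenths of a pH unit. A realistic residue of a few percent or less would move it by hundredths, given the buffering from LB's peptides. Growing colonies change their own pH far more than that in both arms, so this would not explain your result.

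You could conclude that exposure to this particle preparation at 60 μg/mL raises the E. coli mutation rate by about 50% under these conditions. With roughly 300 mutations against 200, the approximate 95% interval for the ratio would be 1.25 to 1.8, comfortably above one. Calculate the actual interval from your per-line counts and each arm's number of divisions.

That is a modest but real mutagenic effect of the starch-coated particles, including any silver ions they release. Comparing substitution classes and indels between the arms will show whether the increase is general or concentrated in particular kinds of mutation.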